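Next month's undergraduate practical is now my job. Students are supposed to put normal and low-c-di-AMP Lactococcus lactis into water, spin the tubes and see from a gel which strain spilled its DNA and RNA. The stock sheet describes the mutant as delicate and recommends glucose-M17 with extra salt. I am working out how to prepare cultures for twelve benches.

Normally I would follow the stock sheet right up to harvest, but that could make the students' two lanes look alike. Both glucose-M17 and salt can leave this kind of mutant stable in water, even once washed. Only my starters will get that recipe. For class, both strains go 1:100 into glucose-yeast extract broth without NaCl until the OD600 reaches roughly 0.5. One additional mutant tube gets 0.2 M NaCl to demonstrate rescue. Few mutants have been examined this way, so I will rehearse with both broths beforehand.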